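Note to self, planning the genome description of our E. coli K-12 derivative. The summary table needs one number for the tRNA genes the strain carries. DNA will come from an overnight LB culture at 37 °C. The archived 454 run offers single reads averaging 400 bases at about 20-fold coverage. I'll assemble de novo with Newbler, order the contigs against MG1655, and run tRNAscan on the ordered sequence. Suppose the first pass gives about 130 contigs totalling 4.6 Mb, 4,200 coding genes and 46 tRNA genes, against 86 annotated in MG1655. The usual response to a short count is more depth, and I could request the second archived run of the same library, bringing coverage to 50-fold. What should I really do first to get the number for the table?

Let's see where forty genes could have gone. The strain might have lost them, but losing nearly half its tRNA genes while keeping 4.6 Mb and 4,200 coding genes is implausible. An overnight culture should give fairly even representation around the chromosome, and at 20-fold coverage random gaps are rare. The homopolymer errors of 454 might spoil an occasional prediction, but hardly forty.

So the genes are probably in the reads, and next they enter Newbler. Many E. coli tRNA genes are identical copies, arranged in tandem arrays or inside the seven rRNA operons, which are each about 5 kb long. Where 400-base reads cannot bridge a repeat, the assembler merges the copies or breaks the contig, which fits our 130 pieces. Then we order the contigs, and a merged repeat is placed once or left out, while short fragments may be dropped altogether. tRNAscan can only count what survives. Running it on the unplaced contigs could recover some genes, but would not restore the merged copies.

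Would 50-fold help? The second run comes from the same library, with presumably the same read lengths, so the same repeats would remain unbridged. Nor can we simply print 86, because our derivative could carry a real deletion or a changed array.

I am confident that 46 is an undercount, and fairly confident that assembly and ordering explain it. We should leave the second run in the archive and first map the existing raw reads to MG1655, retaining those that match several places. We then go through the tRNA loci, confirming each from reads anchored in unique flanking sequence. For operons and arrays too long to span, we estimate copy number from pooled depth relative to single-copy DNA. The table gets that total, probably at or near 86, labelled as a reference-guided estimate.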